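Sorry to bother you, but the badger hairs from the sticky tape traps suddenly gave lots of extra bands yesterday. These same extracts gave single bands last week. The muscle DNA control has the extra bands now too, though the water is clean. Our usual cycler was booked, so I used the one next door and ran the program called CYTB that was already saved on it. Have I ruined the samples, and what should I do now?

Your samples are almost certainly fine. The likeliest cause is that the CYTB program next door has different settings from yours, since people save all sorts of protocols under that name. The muscle control changing too points to the PCR conditions, and the clean water makes reagent contamination unlikely. Only the DNA you pipetted into those reactions has been used up.

Open that program, or yesterday's run log, and compare it with yours step by step. These are the possibilities, likeliest first:

- The program is less stringent. A lower annealing temperature, or a touchdown that finishes low, lets primers bind in the wrong places, and extra cycles or longer extension add to it. Entering your own settings should fix this.
- The reaction setup changed. Too much magnesium or primer can give extra bands, as can tubes waiting at room temperature without a hot start enzyme. Make fresh mix and carry the tubes on ice.
- The machine heats differently. If the settings match, its block temperature or ramp rate may differ. Use your usual cycler, or run the control on a gradient about 4 °C either side of your normal annealing temperature.

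Next, run just the muscle control, a water blank and one hair extract you have plenty of, using fresh mix and your usual cycler and program. If single bands return, repeat yesterday's samples that way. If your machine is still booked, do the same test next door with your settings saved under your own name.

Should the extra bands persist on your usual machine, try fresh primer dilutions and a new aliquot of master mix, testing with muscle DNA to spare the hair extracts.

I wouldn't send yesterday's products for Sanger sequencing, because multiple bands usually give mixed traces. Do keep them frozen until the repeat works, though. If any extract runs out, you can cut the correctly sized band from a gel and purify it.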